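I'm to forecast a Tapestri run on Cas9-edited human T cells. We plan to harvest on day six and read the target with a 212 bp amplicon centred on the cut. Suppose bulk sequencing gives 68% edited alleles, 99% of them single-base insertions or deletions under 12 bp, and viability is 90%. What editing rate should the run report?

I'd be carrying a proportion from one assay to another, and each copies a mixture before counting it. Any member that is recovered badly will look scarce, however deeply I sequence. Short-read assemblies of GC-rich bacteria can omit whole gene clusters despite deep coverage, possibly because the libraries underrepresent them.

For that to spoil my forecast, a sizeable share of alleles must be of the poorly recovered kind. In short droplet amplicons, the suspects are deletions over about 40 bp, which can go uncounted with both primer sites intact, pulling the reported rate towards the small-indel frequency.

But small indels are practically all I have. Their products stay above 200 bp, within the panel's normal range. Even losing every other kind of edit would leave 0.68 × 0.99, or 67%. I'll forecast roughly the bulk 68% and size the run as usual.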